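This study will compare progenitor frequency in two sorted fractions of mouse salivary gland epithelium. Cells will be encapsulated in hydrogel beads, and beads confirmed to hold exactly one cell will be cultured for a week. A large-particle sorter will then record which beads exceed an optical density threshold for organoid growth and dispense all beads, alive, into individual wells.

Because small clones can fall below the optical threshold, sorter calls could create a false frequency difference. Every bead, including those called negative, will therefore be dissociated into a separate secondary colony assay supporting both fractions. Small or undetected clones will be plated entirely, and large ones diluted. The primary endpoint will be colony-yielding beads divided by assayed beads. Output per positive clone, calculated as colonies divided by fraction plated, will be reported separately with its median and distribution. Sorter calls will be tabulated against colony results to measure each fraction's undercount.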